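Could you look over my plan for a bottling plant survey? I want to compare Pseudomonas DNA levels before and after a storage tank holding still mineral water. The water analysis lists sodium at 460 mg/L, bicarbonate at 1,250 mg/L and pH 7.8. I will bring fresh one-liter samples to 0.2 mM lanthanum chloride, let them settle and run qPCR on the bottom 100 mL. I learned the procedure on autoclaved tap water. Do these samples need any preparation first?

You can add the lanthanum directly. The concern with a procedure learned on autoclaved tap water is that it may give no enrichment in fresh tap water, probably because alkalinity is too low. The remedy there is to add about 20 mM bicarbonate first. Your water already has that much, since 1,250 mg/L divided by 61 mg/mmol is about 20 mM. Its pH needs no adjustment either.

Add 2 mL of 100 mM lanthanum chloride to each liter, mix for 20 minutes and allow 60 minutes for settling. Draw off the upper 900 mL, save a portion, and homogenize the remainder before extracting DNA.

As with any new water supply, run a few spiked samples and assay both phases. Multiply each concentration by its volume, then divide the copies in the floc phase by the sum for both phases. More than 60% is a reasonable goal, although capture varies by species. If you want original cell numbers, also measure overall recovery against a directly extracted spike. Then carry out the tank comparison as planned.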